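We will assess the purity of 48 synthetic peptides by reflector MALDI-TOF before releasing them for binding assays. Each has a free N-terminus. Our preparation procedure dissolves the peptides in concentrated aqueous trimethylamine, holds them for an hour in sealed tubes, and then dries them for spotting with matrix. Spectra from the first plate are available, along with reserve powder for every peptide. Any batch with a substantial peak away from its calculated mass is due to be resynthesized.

The hour in concentrated trimethylamine matters, because this reagent can carry formaldehyde even when newly purchased. Formaldehyde condenses with peptide N-termini and adds 12.000 Da. Treating every extra peak as a synthesis impurity could therefore condemn good batches.

1. Inspect the existing spectra for a partner 12.000 above each singly protonated peptide. The same spacing across unrelated peptides suggests a shared reagent.
2. Check the mass difference and fragment representative partners by TOF/TOF. Shifted b ions with unchanged y ions support an N-terminal adduct.
3. Supplement the trimethylamine solution with 7–9 moles of n-propylamine per 100 moles of trimethylamine. Allow 20 minutes at room temperature for aldehyde capture before it touches peptide.
4. Prepare reserve powder without trimethylamine, with untreated reagent and with treated reagent. A partner confined to the untreated preparation is an artifact. Include a formaldehyde-spiked peptide as a positive control.
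5. Base release decisions on preparations free of the artifact.

Evidence for the treatment is limited, and drying and spotting may partly reverse adduct formation, so these controls must follow our actual procedure.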